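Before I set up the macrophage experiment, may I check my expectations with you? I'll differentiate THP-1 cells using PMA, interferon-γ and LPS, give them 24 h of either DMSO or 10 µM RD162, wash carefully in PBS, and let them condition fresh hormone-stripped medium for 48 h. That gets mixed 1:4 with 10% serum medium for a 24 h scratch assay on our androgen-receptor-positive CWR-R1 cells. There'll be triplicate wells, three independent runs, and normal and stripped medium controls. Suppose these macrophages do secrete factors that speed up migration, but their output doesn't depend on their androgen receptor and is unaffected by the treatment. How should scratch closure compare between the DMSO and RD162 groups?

With macrophage output unchanged by treatment, the two conditioned media should carry the same migration factors, so I'm looking for anything else that could reach the scratch in only one group. The obvious candidate is RD162 itself, since CWR-R1 cells have an androgen receptor that leftover drug could block.

How much would get through? If each wash leaves a few percent of the liquid behind, two or three washes take 10 µM down to low nanomolar levels or less. RD162 is lipophilic, though, so I should also allow for drug held in cells and on plastic leaching out over 48 hours. If, as a rough and fairly generous estimate, 1 to 5% of the original dose reappeared, the conditioned medium would contain 100 to 500 nM. Mixing it 1:4 brings that to about 20 to 125 nM.

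Would that slow closure? It could occupy some receptor, but strong antagonism in serum-containing medium generally takes high nanomolar to micromolar concentrations, with serum proteins binding part of the drug. CWR-R1 is also a castration-resistant line that expresses receptor variants lacking the ligand-binding domain. Weak, partial blockade would then have to change movement or proliferation measurably within just 24 hours. I think that is unlikely after careful washing. The stripped medium also dilutes serum hormones, but it does so equally in both groups.

So I'd expect the DMSO and RD162 groups to close their scratches at about the same rate, with both faster than the control containing the same proportion of unconditioned stripped medium. Your design is reasonable as it stands. If the RD162 group did turn out slower, I'd then add about 100 nM RD162 to the DMSO group's final assay medium to check for a direct effect before crediting the macrophages.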